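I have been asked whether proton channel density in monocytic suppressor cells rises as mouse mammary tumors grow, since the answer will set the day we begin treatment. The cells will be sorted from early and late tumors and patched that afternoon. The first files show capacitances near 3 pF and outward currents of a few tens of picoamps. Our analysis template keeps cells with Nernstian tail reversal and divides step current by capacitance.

That template would favor my largest currents and could hide a difference between stages, because leak pulls tiny tails toward zero reversal. I will drop the reversal requirement and replace long steps, which seem poorly tolerated, with two-second ramps from −60 to +150 mV. For every sweep, I will fit a line between −60 and −30 mV, subtract it throughout, and divide the current near +145 mV by capacitance. Identity will rest on bath acidification reversibly raising threshold, followed by roughly 75% block with 200 µM ClGBI.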